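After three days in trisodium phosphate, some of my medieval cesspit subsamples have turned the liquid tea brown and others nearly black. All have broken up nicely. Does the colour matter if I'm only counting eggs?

No, the colour doesn't matter for egg counts. It mostly reflects dissolved humic material, which varies a good deal within a cesspit. Since the subsamples have broken up, you can carry on.

Wash each through a sieve of about 300 µm onto a 20 µm mesh, rinsing until the water runs fairly clear. Make the fine residue up to a known volume, mix well just before taking each aliquot because eggs settle quickly, and mount in glycerol. Scan at 100×, confirm at 400×, and calculate eggs per gram from the starting dry weight.

If you can't count soon, refrigerate the residues to discourage mould.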